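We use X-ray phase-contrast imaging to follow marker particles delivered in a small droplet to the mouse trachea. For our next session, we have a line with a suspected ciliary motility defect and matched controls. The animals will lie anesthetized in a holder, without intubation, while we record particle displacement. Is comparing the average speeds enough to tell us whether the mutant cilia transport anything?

Euthanize each mouse first, then immediately add the particles and image, maintaining 37°C. Whatever the camera, quiet breathing can keep tracer clearing at around 80% of normal over paralyzed cilia. This is not an offset you can deduct, as airflow contributes little once cilia are beating. Without breathing, healthy transport should largely continue and immotile airways should show virtually none, so compare early mutant and control speeds under those conditions. Reports vary between laboratories, so validate this with your particles, using known immotile mice and normal mice imaged alive and after death.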